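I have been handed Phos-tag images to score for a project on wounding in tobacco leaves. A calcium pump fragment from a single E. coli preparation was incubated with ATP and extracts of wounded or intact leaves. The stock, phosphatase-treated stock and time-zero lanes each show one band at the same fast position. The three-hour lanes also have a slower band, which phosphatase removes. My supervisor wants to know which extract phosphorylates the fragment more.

Bacterially made substrates sometimes arrive with phosphate already attached, even without a kinase domain, and then the final shift overstates what an extract did. That would show up as a phosphatase-sensitive slow band in the starting material. Here the stock runs just like its treated counterpart, and nothing is shifted at time zero. I therefore have nothing to strip off or subtract. I will calculate slow/(slow + fast) for the three-hour lanes, check loading, and compare wounded with intact samples on the same gel, reading the larger fraction as greater net phosphorylation.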